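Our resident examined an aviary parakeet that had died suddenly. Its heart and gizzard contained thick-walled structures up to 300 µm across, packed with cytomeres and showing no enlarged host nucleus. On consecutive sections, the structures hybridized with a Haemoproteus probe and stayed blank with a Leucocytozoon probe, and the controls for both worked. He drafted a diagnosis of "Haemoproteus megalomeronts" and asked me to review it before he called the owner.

Send the report with the diagnosis as written. That was my advice after going through his slides, although I did pause over the absence of an enlarged host nucleus, or central body.

In a Leucocytozoon infection, that absence would raise the possibility that numerous small meronts had filled a blood vessel, whose wall was passing for a capsule. I would then want a smooth muscle actin stain and evidence of a lining, enclosed red cells or branching before choosing a stage.

His probes, however, place Haemoproteus in the structures themselves and show no Leucocytozoon there. Haemoproteus megalomeronts normally lack a central body, so nothing expected is missing. He used hybridization to establish the genus and the usual morphology to assign the stage, which is appropriate here. Cutting through the block in search of a giant nucleus would only use up tissue.

He can finish in the ordinary way by listing the affected organs, giving the diameters, and describing any associated hemorrhage, necrosis or inflammation. Then he can call the owner.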